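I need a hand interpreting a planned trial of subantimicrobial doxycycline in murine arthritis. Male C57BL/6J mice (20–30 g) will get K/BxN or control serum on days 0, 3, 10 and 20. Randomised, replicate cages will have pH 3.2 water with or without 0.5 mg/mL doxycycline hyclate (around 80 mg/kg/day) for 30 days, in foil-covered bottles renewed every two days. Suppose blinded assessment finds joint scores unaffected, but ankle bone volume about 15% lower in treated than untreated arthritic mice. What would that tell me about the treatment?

Let's follow the doxycycline from bottle to bone. Acidic water, foil and renewal every two days should keep it dissolved and largely intact. A 25 g mouse drinking 4 mL takes in 2 mg, which gives us the stated 80 mg/kg/day. If the taste reduced drinking and feeding, bone could suffer, but a 15% deficit would probably require sustained, visible weight loss, which is unlikely at this concentration.

Could that dose become antibacterial in blood? It looks enormous by human standards, but mice take it in small sips, absorb it incompletely and clear it with a half-life of a few hours. Levels therefore plateau early instead of climbing for 30 days. We would expect roughly a few tenths of a microgram per millilitre, much of it protein-bound, against the conventional ceiling of about 1 µg/mL. Exposure would need to be a few times higher to undermine the systemic label.

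What remains in the gut is more concentrated and probably does alter the flora, which can influence both arthritis and bone. Unchanged scores argue against a large effect through inflammation, though they leave a contribution to bone turnover open. That bears on the mechanism, but any such loss would still be caused by the treatment. Meanwhile, some absorbed drug binds bone mineral, where it can affect remodelling, in amounts far too small to distort a scan.

We would therefore read this as a regimen, probably subantimicrobial in blood, that failed to relieve clinical arthritis and worsened the ankle bone outcome. Those findings are compatible because scores measure swelling and redness, while bone volume reflects erosion and new growth. We should next look at the control-serum groups: a similar deficit there means a general skeletal effect, whereas none suggests an interaction with arthritis. Locating the missing bone will separate greater erosion from fewer reactive outgrowths. The result alone would not establish metalloproteinase inhibition as the cause.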